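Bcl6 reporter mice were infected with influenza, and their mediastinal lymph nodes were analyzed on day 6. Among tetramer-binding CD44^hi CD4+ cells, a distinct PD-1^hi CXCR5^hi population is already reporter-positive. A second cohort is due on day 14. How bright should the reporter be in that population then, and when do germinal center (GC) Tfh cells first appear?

Bcl6 accumulates in two stages. Dendritic cell priming induces an intermediate level, and B cell-dependent differentiation raises it further. High PD-1 and CXCR5 appear before GCs do, so one gate captures both stages, and both score positive.

It follows that day 6 cells should resemble PD-1+ CXCR5+ intermediate cells, while the same gate should be far brighter on day 14. Keep boundaries fixed and compare mean reporter intensities. Assign GC-Tfh identity only when Bcl6 clearly exceeds the intermediate level and GCs are demonstrable. Findings differ among laboratories, so confirm the rise in a pilot.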